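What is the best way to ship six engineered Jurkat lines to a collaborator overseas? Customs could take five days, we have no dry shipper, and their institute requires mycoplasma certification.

I'd send frozen vials on dry ice with a specialist courier that will top it up during customs holds, such as World Courier. Get that commitment in writing. Use a thick-walled, vented box with about 15 to 20 kg, as boxes can lose 2 to 3 kg daily. Send two vials per line at 5 to 10 million cells each, keep backups, and dispatch on a Monday.

First ask which mycoplasma test their institute accepts. Usually a recent PCR report from an accredited lab will do. Test each line from the batch you're shipping, ideally after two weeks without antibiotics, and test-thaw a vial.

Have the MTA, any import permit, customs invoice and GMO declaration approved before dispatch, and have their broker check them, since paperwork causes most delays. Dry ice travels as UN1845 and needs a trained packer. Your safety office should confirm whether the cells are exempt, UN3245 or UN3373.

If topping up isn't available, rent a dry shipper from the courier, which typically holds for ten days or more. Live cultures in filled, sealed flasks at ambient temperature are cheaper, but I'd only use them for trips of two or three days.

Email thawing and selection instructions ahead, and ask them to move the vials straight into liquid nitrogen on arrival.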